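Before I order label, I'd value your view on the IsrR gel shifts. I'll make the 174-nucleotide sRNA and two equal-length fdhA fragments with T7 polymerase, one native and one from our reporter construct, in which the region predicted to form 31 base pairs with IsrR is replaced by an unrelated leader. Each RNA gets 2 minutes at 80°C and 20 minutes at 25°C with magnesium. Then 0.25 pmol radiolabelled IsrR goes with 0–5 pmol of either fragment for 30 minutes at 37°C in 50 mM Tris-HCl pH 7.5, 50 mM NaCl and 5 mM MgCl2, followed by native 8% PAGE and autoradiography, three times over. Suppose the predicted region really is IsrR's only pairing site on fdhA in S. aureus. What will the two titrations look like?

The native fragment should give a slower band that grows with dose as free IsrR fades, while the replacement fragment should leave IsrR essentially unshifted throughout. Could the RNAs just stick together regardless? Assuming roughly 10 µl, your highest target concentration is only about 0.5 µM. Both RNAs are prefolded, and at 37°C in that modest salt, short accidental pairings are unlikely to survive the gel, whereas a 31-base-pair interaction should. General stickiness would also show up with your equal-length replacement fragment, so you already have the right comparison. How complete the shift gets at twentyfold excess depends on affinity and folding, but the contrast should be clear. I'd order the label.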